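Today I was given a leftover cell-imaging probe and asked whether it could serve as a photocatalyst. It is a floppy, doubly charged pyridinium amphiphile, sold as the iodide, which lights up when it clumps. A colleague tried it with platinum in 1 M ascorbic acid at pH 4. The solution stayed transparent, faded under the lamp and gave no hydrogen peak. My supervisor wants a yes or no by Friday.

Most people would first add more donor or sodium chloride, hoping to screen the charges. I doubt that would help, because which anion is present can matter more than how much. Chloride pairs poorly, and excess ascorbate probably displaces the probe's own iodide. The probe may simply be dissolved, wasting its excitation in motion.

So I will titrate sodium iodide into that exact medium, find where fluorescence quantum yield levels off, and look for particles under the microscope. I expect to need tens of millimolar, although dilute acetate might need far less. Fear of poisoning platinum is no reason to skip this.

My first vial gets 0.1 mM probe, about 8 µM platinum as 3 nm particles and 25 mM iodide, added quickly. I won't anneal it, since that could lose around nine tenths of the activity. After purging with nitrogen, I will stir it under 100 mW/cm² white light beside a vial given water instead of salt. Finally, I will filter and retest both fractions. My expectations rest on one dye family, so those controls decide Friday's answer.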